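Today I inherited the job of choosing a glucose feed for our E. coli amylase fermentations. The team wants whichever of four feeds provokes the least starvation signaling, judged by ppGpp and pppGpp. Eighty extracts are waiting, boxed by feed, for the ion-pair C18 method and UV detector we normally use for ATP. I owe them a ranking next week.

The last feed analyzed could win falsely, because a few dozen injections can flatten part of the ppGpp peak, which then escapes integration. Metal buildup is suspected rather than proven. Having confirmed pH compatibility, I'll run 50 mM EDTA, pH 8.0, between 5% acetonitrile rinses every 20–25 injections, then re-equilibrate. A ppGpp standard every ten will show whether that suffices. Even then, absent peaks won't prove that cells were well fed. Unless both compounds are quantifiable in extracts spiked at expected levels, my ranking must come from separate anion-exchange measurements.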